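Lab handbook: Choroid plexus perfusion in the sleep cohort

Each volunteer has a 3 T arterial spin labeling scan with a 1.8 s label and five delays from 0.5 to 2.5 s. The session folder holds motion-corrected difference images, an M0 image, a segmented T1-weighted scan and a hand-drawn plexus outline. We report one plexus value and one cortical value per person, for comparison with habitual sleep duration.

Cerebrospinal fluid (CSF) carries label at routine delays, reaching about a tenth of the gray matter (GM) signal. Modeling only GM and white matter (WM) inflates cortex by roughly 10% and plexus by roughly 30%.

1. Register all three fraction maps to the difference images. Confirm that the plexus is classed as GM, since that coefficient will represent it.
2. Fit the Buxton model plus an arterial component, then subtract that component, because blood still in arteries is not perfusion.
3. For every delay, solve ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF by least squares over 5×5 patches, where p denotes fractions and m pure signals. This step matters most, as it keeps fluid signal out of GM.
4. Fit kinetics to mGM, extending the plexus region into adjacent CSF to capture mixed voxels.
5. Rerun without CSF, because the accuracy gain is established only in simulation. Estimates should rise mainly beside ventricles and sulci.
6. Never report mCSF as blood–CSF exchange, because arterial contamination survives subtraction.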